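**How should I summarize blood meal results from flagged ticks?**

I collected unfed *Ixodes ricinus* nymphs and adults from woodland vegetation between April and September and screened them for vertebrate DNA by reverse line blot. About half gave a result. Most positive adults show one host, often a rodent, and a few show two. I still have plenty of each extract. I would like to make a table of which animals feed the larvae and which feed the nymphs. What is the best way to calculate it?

**Best answer**

A table that labels adult detections as nymphal meals could credit rodents with feeding nymphs when they actually fed those ticks as larvae. Ticks digest blood inside midgut cells, where DNA can survive two molts. In adults, the larval meal can show up about as often as the nymphal meal. Since assays often miss meals, even a lone detection may be the older one.

1. Run each extract in triplicate, because an aliquot can miss scarce template.
2. Estimate larval hosts from your questing nymphs, which have fed once.
3. Label every adult detection "larval or nymphal meal, stage unresolved." Neither signal strength nor expected host preference settles the stage. Identifying nymphal hosts takes independent evidence, such as nymphs collected from animals.
4. Keep both hosts in mixed adults if negative controls are clean and cross-hybridization is excluded. Investigate more than two per adult, or more than one per nymph, for contamination or interrupted feeding.
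5. For each stage separately, divide each host's detections by all host detections, counting a host once per tick. Call these shares of detected meals. Do not adjust for blood DNA content, which need not predict detection.
6. Compare detection rates and shares across dates. Signals fade after molting at rates that can differ by host, so seasonal shifts need not reflect feeding.
7. Test any claim about nymphal hosts with (A − fL)/(1 − f), where A is the host's share in adults, L its share in questing nymphs, and f the larval fraction of adult detections. This assumes comparable cohorts and detectability. Vary f widely, drop values giving negative shares, and keep only conclusions that hold throughout.

The evidence is thin and labs report mixed results, so this may not hold everywhere and supplies no field correction factor. Check it by assaying adults reared on different blood at each stage.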